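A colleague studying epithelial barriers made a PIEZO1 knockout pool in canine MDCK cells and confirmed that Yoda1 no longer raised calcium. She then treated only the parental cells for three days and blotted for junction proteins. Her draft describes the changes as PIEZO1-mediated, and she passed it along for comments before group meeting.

She may be right, since slow Yoda1 effects often vanish in knockouts, but minutes of calcium imaging cannot establish that. Experience varies between labs, so she should check directly. Blot knockout and scrambled-guide cells together, with time-matched vehicle, in three independent experiments. For each protein, calculate log(treated/vehicle) in the knockout divided by the same quantity in controls, with its uncertainty. Zero indicates full dependence and one indicates none. Assign PIEZO1 only the lost portion. Because pools can retain working channels, any remainder needs validated null clones before being called off-target.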